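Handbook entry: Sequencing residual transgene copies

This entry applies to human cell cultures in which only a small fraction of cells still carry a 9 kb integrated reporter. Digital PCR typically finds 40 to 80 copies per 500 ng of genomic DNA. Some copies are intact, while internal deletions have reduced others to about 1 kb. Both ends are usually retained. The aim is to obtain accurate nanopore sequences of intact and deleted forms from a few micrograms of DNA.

1. Pre-amplify six separate 500 ng portions for six cycles with LongAmp Taq and outer primers, then clean with 1.0× beads. Fewer cycles recover rare targets unreliably.
2. Attach unique molecular identifiers (UMIs) and universal tails in two nested cycles, so reads can be grouped. Clean with 0.9× beads.
3. **Run four rounds of ten cycles with universal primers**, extending for ten minutes at 65°C. Between rounds, clean with 1.0× beads, elute in 30 µl, and carry 10 µl into fresh mix. This provides library quantities while retaining long products, probably by renewing reagents and removing primer artifacts.
4. Look for bands up to 9 kb before considering size fractionation, which wastes scarce material. Compounding guessed efficiencies over 40 cycles greatly exaggerates takeover by short products under this schedule.
5. Sequence, build consensuses by UMI pair, and discard chimeras. Merge similarly sized sequences above 99.5% identity, because one original acquires several UMIs.
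6. Compare lengths with a small limiting-dilution set, because supporting evidence is limited. Fractionate only if long forms are missing.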